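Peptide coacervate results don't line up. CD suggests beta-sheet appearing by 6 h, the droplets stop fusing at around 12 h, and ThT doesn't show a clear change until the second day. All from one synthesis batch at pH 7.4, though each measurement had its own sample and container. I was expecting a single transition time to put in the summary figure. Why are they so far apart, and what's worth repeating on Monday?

They probably differ because they measure different stages, so I wouldn't expect a single transition time. Local beta-sheet can form first, a network then stops fusion, and enough ThT-binding fibrils accumulate later. Your order is plausible.

However, separate containers could also account for hours of difference, because surfaces, evaporation and agitation all affect nucleation. The CD time deserves the most caution, since droplets scatter light and settle out of the beam, distorting the spectrum.

On Monday, make one mixture and age it in identical low-binding tubes, one per time point, ideally in triplicate. Sample at 0, 3, 6, 9, 12, 24, 36 and 48 h, resuspend gently, and take all three measurements from each tube. Add about 20 µM ThT to the fluorescence aliquot and take the half-time of the bulk signal, sampling longer if it hasn't plateaued. Image it too, but for morphology, since droplets can glow when fresh and may look no brighter as fibrils form. For CD, use a short path length and discard wavelengths where the detector voltage exceeds its recommended limit.

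If the times converge, sample handling was the likely cause. If the gaps persist, you have good evidence for staged ageing, and EM grids at 12 and 48 h will help show whether fibrils precede the ThT rise. For the figure, I'd draw one timeline with three labelled transition ranges, using fusion arrest if you need a single number for loss of liquidity.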